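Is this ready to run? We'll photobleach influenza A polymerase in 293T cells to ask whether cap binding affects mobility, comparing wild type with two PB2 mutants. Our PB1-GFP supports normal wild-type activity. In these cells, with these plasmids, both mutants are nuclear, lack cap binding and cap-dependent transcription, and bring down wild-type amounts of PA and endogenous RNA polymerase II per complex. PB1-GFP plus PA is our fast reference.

Most people would ask whether GFP cripples the enzyme, but your normal activity answers that.

The subtler issue is inferring one function's role from mutations that might remove two, which would exaggerate it. PB2 F363A, for instance, assembles yet loses most RNA polymerase II association, probably contributing to its fourfold faster movement. F404A retains that association and moves normally, but labs disagree about whether it is really cap-defective.

Those problems require either a lost partner or a surviving target activity. Your constructs keep the partner and lack the activity in the very cells you'll image, so go ahead. Bleach about 1.4 µm², record every 0.4 seconds for 30 seconds, and sample about thirty cells over three transfections. If both mutants recover like wild type, cap binding is probably not a major determinant of mobility.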